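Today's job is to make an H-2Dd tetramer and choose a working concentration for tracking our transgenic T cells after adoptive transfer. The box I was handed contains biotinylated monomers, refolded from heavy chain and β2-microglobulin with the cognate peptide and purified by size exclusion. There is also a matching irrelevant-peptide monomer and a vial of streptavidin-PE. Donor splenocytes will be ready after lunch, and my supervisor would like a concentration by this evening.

Does anything here need to sit overnight? It would if I were starting from empty H-2Dd stabilised by the chaperone TAPBPR. Peptide enters those complexes slowly, so an hour's loading leaves chaperone attached through the washes and weakens staining. I would then give them a tenfold peptide excess overnight at 4 °C and look for loss of the TAPBPR band on a gel.

These monomers, though, were folded around their peptide. Their grooves are already occupied, and they have never met TAPBPR. I can assemble them in the ordinary way and stain today.

1. I will convert the stock concentrations to molar units and allow four monomers per streptavidin, checking whether the streptavidin label includes the mass of PE.
2. I will add streptavidin-PE to the monomer in ten portions, about ten minutes apart, keeping the tube cold and dark. Gradual addition keeps monomer in excess for most of the assembly and favours complete tetramers.
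3. I will assemble the irrelevant-peptide control identically and spin both reagents to remove aggregates.
4. I will make a twofold dilution series of each and stain equal numbers of splenocytes, holding volume, time and temperature constant. The panel will include Fc block, a viability dye and a CD8 antibody compatible with tetramer staining.
5. After washing, I will acquire the samples with compensation controls and gate on live, single CD8 cells.
6. I will plot fluorescence against concentration and choose the lowest dose that gives nearly maximal separation while the irrelevant control stays low.

If staining is poor, I will look first at biotinylation, the mixing ratio and cell health. An extra night with peptide would have no chaperone to displace. My supervisor can have the working concentration this evening, and the remaining tetramer will go into the fridge, protected from light.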